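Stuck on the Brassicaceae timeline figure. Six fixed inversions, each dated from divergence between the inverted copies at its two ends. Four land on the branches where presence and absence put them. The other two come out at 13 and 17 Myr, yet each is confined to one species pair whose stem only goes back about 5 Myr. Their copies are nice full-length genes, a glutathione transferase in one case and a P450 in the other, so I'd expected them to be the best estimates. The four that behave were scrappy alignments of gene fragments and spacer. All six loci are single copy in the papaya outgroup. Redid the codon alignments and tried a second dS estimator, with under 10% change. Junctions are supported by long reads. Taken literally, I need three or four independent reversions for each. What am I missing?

Most likely those two dates belong to gene duplications that existed long before the inversions, so you don't need any reversions.

Repair of staggered breaks duplicates whatever happens to be there, typically gene fragments and spacer, and the copies start out identical when the inversion forms. That fits your four good dates. But an inversion can also break between older tandem duplicates, moving and flipping one. That leaves the same layout, with copies that have already diverged. Full-length GSTs and P450s, both from families that often duplicate in tandem, fit that well. Existing inverted paralogues can also recombine and flip the sequence between them. Papaya split off far earlier than 17 Myr ago, so its single copy can't distinguish these histories, and changing the dS estimator would only date the same duplication again.

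The quickest test is to examine both breakpoint regions in the closest relatives lacking each inversion. Search the assemblies with tblastn, since annotations miss pseudogenes. Two adjacent copies at one breakpoint would be strong evidence of a tandem pair that was later split, while opposite copies already at both ends would suggest recombination. Then build a gene tree including neighbouring family members, where you'd expect copies to group by paralogue across species. Do this for the other four as well, whose uninverted relatives should have just one copy.

If recombination occurred within the genes, the inverted species should carry reciprocal chimeras, switching from one paralogue to the other at the crossover. Look for that and build trees separately on either side. Any gene conversion tracts will also pull dS down, so treat 13 and 17 Myr as approximate even for the duplications.

Should close relatives have only one copy, look for remnants and check more species, because a copy may have been lost. I'd consider an old polymorphism or introgression only if single-copy sequence just inside the breakpoints is also unusually divergent.

For the figure, draw these two inversions as bars along their stem branches, from the pair's split back to about 5 Myr. Once confirmed, mark the older dates with a separate symbol for duplication.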